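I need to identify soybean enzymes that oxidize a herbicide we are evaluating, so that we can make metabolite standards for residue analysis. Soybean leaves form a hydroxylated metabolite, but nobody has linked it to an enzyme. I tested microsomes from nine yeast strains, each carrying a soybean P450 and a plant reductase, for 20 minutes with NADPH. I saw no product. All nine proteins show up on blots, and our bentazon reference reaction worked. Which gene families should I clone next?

Before cloning anything, give the herbicide to living cultures of the nine strains you have. Nothing yet shows that your microsomal assay can detect oxidation of this compound, and neither blots nor bentazon can supply that evidence. With pinoxaden and clodinafop, an active P450 can look silent in microsomes and still form a little product in cells. The reason is unsettled, and only testing will tell whether your compound does likewise.

Begin by growing and inducing dense cultures of all nine, plus an empty-vector strain. Dose them identically and incubate for 24 hours. Pellet the yeast, run the supernatants on LC–MS, and search for oxidized products above the empty-vector level. A single hydroxylation adds about 16 mass units. Inspect even small peaks, and compare their retention, accurate mass and fragmentation with your leaf metabolite. A match identifies a useful enzyme, although it gives you no specific activity.

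Meanwhile, give the membranes a longer trial. Each 100 µL reaction should hold 250 µg of protein, 200 µM herbicide and 1 mM NADPH in 50 mM Tris-HCl at pH 7.5. Allow 120 minutes at 28 °C, stop with an equal volume of 99:1 acetonitrile:hydrochloric acid, centrifuge, and analyze 5 µL promptly. Count only product that exceeds both the empty-vector and no-NADPH reactions. Do the feeding regardless of whether this repeat stays blank.

Once any enzyme gives the metabolite, adopt it as your positive control and try it in both formats. Rely on negatives only in a format where it works. Avoid switching wholly to cultures beforehand, because they have blind spots too. Nicosulfuron, for instance, should start in microsomes, as intact cells can fail to show its oxidation.

If everything remains blank, widening the search is reasonable. List these nine as having no detected product in either assay, and note that no positive control existed for the compound.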